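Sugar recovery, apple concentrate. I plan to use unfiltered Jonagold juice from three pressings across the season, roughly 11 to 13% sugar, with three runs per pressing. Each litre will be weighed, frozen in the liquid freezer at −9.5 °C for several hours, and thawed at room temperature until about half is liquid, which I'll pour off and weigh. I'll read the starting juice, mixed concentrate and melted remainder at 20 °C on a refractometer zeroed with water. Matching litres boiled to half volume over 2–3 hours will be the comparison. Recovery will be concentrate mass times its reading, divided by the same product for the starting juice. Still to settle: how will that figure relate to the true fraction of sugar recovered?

A refractometer reports dissolved solids as percent sucrose by mass, so mass times reading estimates the mass of dissolved solids. In apple juice these are mostly fructose, sucrose and glucose, with some malic acid, sorbitol and minerals. Each reading therefore overstates sugar somewhat. Ice excludes all these solutes, and they drain together in nearly their original proportions, so the overstatement cancels in the ratio. Boiling also retains them together, and any sucrose inversion changes the reading only slightly.

Would the seasonal range in sugar call for different freezer settings? Juice of this strength starts freezing at roughly −1 to −1.5 °C, and two percentage points of sugar move that by only about 0.2 to 0.3 °C. The freezer is some eight degrees colder in every case. Each run is also thawed to the same endpoint and compared with its own starting juice, so −9.5 °C will serve for all three pressings.

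The calculated figure should closely match the true fraction of sugar recovered, probably within a few percentage points. The boiled litres should come out near 100%, barring splashes and residue in the pan. The freeze concentrates will come out lower because some sugar really does stay behind with the ice. Mass times reading for the melted remainder should account for that shortfall, bringing the two fractions together to about 100% of the starting value.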